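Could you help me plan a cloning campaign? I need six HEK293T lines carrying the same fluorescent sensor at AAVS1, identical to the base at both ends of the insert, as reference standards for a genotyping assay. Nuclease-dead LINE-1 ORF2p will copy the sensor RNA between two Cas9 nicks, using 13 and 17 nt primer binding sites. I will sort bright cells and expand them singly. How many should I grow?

Lengthen both primer binding sites to 30 nt before budgeting for clones. With your lengths at this locus, expect indels in about half of first-strand junction reads, even among sorted cells. The second-strand junction is nearly clean, so checking it alone would mislead you. At 30 nt, roughly four first-strand reads in five are clean, with a similar insertion rate, whereas 50 nt reduces that rate. Sequence each junction separately in independently edited pools, and let the indel-free fractions guide how many clones you grow. Keep only clones verified at both ends.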